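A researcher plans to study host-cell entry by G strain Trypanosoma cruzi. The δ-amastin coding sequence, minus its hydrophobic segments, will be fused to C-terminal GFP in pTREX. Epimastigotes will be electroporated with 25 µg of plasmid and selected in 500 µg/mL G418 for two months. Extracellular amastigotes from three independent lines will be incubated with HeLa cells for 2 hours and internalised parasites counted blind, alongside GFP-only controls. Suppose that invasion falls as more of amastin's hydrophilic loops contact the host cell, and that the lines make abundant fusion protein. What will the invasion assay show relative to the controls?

For extra amastin to reduce invasion by the proposed route, its hydrophilic loops must be displayed on the outside of the parasite, where they can touch the HeLa cell. The prediction therefore depends on where the fusion protein ends up.

A GFP tag or heavy overexpression can sometimes disturb trafficking, although many membrane proteins tolerate both. The decisive feature here is the deletion. Amastin is a small integral membrane protein with about four hydrophobic segments. These direct it into the endoplasmic reticulum, anchor it in the membrane and hold its loops facing outward. Without them, the protein has neither a signal for entering the secretory pathway nor a membrane anchor, and GFP supplies neither. The fusion should remain in the cytoplasm, either soluble or aggregated.

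Abundant expression does not compensate, because the loops are still on the wrong side of the plasma membrane. A little protein might escape from dead parasites, but it would be greatly diluted in the medium and is unlikely to matter over two hours. Meanwhile, native amastin remains on the surface of both the fusion lines and the GFP-only controls, so the host cells meet essentially the same amount in each. Both groups also share the effects of electroporation and G418 selection.

To test the idea, the researcher should express full-length amastin and confirm surface exposure, for example by staining unpermeabilised parasites with an antibody against the loops. Alternatively, she could pretreat HeLa cells with the purified hydrophilic region, for which removing the hydrophobic segments makes sense.

With the construct as planned, the fusion lines should show internal green fluorescence and invade at about the same rate as the GFP-only controls, within line-to-line variation. That null result would not count against a role for amastin in entry, because the extra loops never reached the host cell.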